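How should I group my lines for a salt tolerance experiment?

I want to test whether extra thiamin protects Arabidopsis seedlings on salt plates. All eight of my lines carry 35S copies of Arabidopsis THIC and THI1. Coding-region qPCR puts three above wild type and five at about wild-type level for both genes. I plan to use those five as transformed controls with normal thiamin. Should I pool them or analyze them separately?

Those five may be high-thiamin plants, and using them as controls could hide real protection. Free thiamin can exceed ten times normal while both transcript totals stay flat, apparently because native expression falls, even for THI1, which lacks THIC's riboswitch. Evidence for this is limited, so check your own lines before grouping them.

Assay a construct-only transcribed region for each gene, and measure thiamin and its two phosphates individually by LC–MS/MS. Keep lines separate, relate tolerance to measured free thiamin and total B1, and use transgene-free siblings as controls.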